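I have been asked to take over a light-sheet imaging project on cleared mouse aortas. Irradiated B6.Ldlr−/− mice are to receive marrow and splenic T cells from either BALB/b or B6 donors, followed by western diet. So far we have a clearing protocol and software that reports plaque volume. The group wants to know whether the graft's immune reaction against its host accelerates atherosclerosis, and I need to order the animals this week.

What differs between these two groups? The mismatch does, but so do the genes of the macrophages that will build the plaque. BALB strains resist atherosclerosis, while B6 is prone to it. I could therefore see smaller volumes with BALB/b grafts even while their T cells were doing harm, and sharper images would not reveal the mistake.

So I need four groups, with each donor's marrow given alone or with that donor's T cells. Marrow alone provokes little graft-versus-host disease in mice, which makes it my baseline.

My main estimate will be mean volume with BALB/b marrow plus T cells minus mean volume with BALB/b marrow alone. I expect it to be positive. The same subtraction for B6 only checks that the effect needs a mismatch, and should be near zero. I will test the gap between them as a donor-by-T-cell interaction.

Labs disagree on these effects, and donor background is an unproven explanation. I will compare my two marrow-only groups to see how much the donor matters here.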